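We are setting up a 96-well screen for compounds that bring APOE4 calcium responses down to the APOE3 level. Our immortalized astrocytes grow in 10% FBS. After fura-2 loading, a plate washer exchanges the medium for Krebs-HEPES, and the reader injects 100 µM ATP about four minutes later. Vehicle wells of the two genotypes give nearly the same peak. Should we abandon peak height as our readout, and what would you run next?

Abandoning it now could discard a useful assay on the mistaken belief that APOE4 has no excess response to correct. Your APOE3 reference has probably shifted upward. Just 2-5 minutes without serum can close a gap of around 2.5-fold while leaving APOE4 almost untouched. I would run this pilot.

1. Add 10% FBS from a single reserved lot to the Krebs-HEPES used for washing, compound dilution and ATP injection.
2. Leave loaded cells in that buffer for 20-30 minutes, then read at 37°C.
3. Subtract the signal from dye-free wells containing cells and the same buffer at each wavelength. Score peak F340/F380 minus baseline.
4. Give separate wells of both genotypes five minutes in plain buffer, and return some to serum for five minutes. Match the injected solution to each condition.
5. Repeat over three passages and test whether the genotype gap depends on the buffer.

Do not substitute lipoprotein-deficient serum to reduce compound binding, since it also hides the gap. Support for this effect is limited to one cell-line pair, so look for a reversible APOE3 increase, and check another serum lot, before committing your library.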